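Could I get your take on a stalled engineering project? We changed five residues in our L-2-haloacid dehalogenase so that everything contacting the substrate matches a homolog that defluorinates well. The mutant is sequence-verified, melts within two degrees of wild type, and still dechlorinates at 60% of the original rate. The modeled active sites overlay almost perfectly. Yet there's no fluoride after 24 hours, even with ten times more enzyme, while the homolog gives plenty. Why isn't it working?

Most likely, defluorination depends on residues beyond those touching the substrate. Fluoride needs much more precise stabilization than chloride, and models can overlay well while missing that. Simulated pocket compactness won't settle it either.

- The flexible C-terminus lies near the active-site entrance and can influence defluorination. First replace your last 40 or so residues with the homolog's, keeping your five mutations. This may not work for your pair, and any gain may be weak, so keep the 24-hour assay.
- Second-shell residues may position the halide pocket differently. Swap differences within about 10 Å in groups, prioritizing those conserved among defluorinators.
- Cap or loop movements may differ, changing closure and water access. Transplant those segments from the homolog.

If the tail swap fails, work backwards, putting six to eight segments of your enzyme into the homolog, since lost activity is easier to detect. Chimeras that lose defluorination but still dechlorinate identify the regions to transfer.

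Meanwhile, spike 50 µM fluoride into the mutant reaction to check that the extra protein isn't masking it. If no region stands out, shuffle the two genes and screen for fluoride release.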